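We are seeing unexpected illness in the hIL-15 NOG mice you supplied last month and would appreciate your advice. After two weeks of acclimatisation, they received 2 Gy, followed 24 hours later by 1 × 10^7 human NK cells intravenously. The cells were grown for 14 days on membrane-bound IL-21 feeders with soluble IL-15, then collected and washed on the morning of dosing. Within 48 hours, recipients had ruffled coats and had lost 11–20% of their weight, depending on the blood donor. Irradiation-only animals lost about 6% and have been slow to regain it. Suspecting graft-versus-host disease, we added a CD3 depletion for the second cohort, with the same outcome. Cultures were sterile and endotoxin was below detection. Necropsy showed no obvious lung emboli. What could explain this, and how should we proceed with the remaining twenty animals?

The likeliest explanation is acute inflammatory toxicity from NK cells taken straight from feeders and cytokine, which arrive highly activated. Irradiation compounds this, and 2 Gy is probably too much for this strain, as your controls suggest. Onset within 48 hours and the failure of CD3 depletion argue strongly against graft-versus-host disease. Feeder carryover or mycoplasma is less likely, but check both, since routine sterility tests miss them.

We suggest the following:

1. Pause dosing and involve your vet. Give affected mice warmth, wet food and fluids, and apply your humane endpoints, which some may have reached.
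2. Wash the cells on day 12 and reseed without feeders or any cytokines, including IL-15, so activation subsides. Grow extra and recount viable cells on day 14. Resting doesn't help in every setup, so test it first.
3. Pilot twelve mice in groups of three, using a donor that caused illness. Give three groups 0.9 Gy, followed four days later by 1 × 10^7 rested cells, 1 × 10^7 unrested cells or vehicle. Give the fourth 2 × 10^6 rested cells without irradiation.
4. Weigh twice daily for three days, then daily. Measure human interferon-gamma and mouse IL-6 at 24 hours, and blood NK counts on days 7 and 14.
5. Use the gentlest regimen that engrafts adequately for the remaining eight. We expect rested cells to make the full dose tolerable.

If that still causes illness, extend the rest towards four days if viability holds, or lower or split the dose. Please also request lung, liver and gut histology, because gross necropsy misses microvascular plugging, and send us the results with your shipment details.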